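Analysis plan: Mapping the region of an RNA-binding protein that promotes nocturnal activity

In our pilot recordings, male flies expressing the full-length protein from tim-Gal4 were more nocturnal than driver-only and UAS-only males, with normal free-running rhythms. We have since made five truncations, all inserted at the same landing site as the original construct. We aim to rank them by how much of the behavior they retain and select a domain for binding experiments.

We will first test the full-length protein directly against β-galactosidase and luciferase expressed with the same driver. Unrelated proteins can change day/night activity under tim-Gal4 without affecting period or rhythm strength, which the pilot controls could not detect. A ranking of truncations might thus reflect only their expression burden.

The reporters will share our constructs' vector, landing site, copy number and background. The three expressing genotypes and four outcrossed parents will be monitored concurrently, at about 32 males each, over five light-dark days and at least four in constant darkness.

The outcome will be each fly's (D − N)/(D + N), where D and N denote mean day and night activity. Each lighting condition will receive its own ANOVA with Tukey comparisons, and both components will be plotted.

Mapping will proceed only if the full-length protein differs consistently from both reporters and its parental controls, beyond any differences among UAS-only lines. Truncations will then be ranked against concurrently recorded reporters. Should the reporters reproduce the shift, we will report no evidence of specificity and will not select a domain from this assay.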